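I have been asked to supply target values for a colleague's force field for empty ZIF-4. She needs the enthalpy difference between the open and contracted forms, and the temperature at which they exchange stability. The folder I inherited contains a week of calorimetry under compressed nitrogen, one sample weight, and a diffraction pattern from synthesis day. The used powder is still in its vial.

My instinct is to divide heat by weight and extrapolate, but which solid would that describe? Hours of nitrogen in the pores can lastingly shift the transition by tens of kelvin and deactivate perhaps half the powder, partly as a dense polymorph, well below published collapse pressures. I'll rescan the vial's contents at ambient pressure, quantify phases by diffraction across the transition, and divide the heat per gram by f = 1 − w(dense) − w(untransformed), using mass fractions. Even that describes exposed material. Her empty-framework targets require fresh powder, with a non-penetrating fluid for any pressure runs.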